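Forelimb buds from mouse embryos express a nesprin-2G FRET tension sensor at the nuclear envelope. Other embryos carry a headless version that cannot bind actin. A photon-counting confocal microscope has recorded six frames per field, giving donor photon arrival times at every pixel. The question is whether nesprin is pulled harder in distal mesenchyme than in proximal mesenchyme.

An excited donor decays at rate k, or at k + kT when it can transfer energy to an acceptor. Thus τ(donor-only) = 1/k and τ(sensor) = 1/(k + kT), giving

E = kT/(k + kT) = 1 − τ(sensor)/τ(donor-only).

Donor-only should therefore read longest. It defines zero FRET but leaves zero force unknown.

Force separates the fluorophores and lowers kT, so write τ(sensor) = τ0 + f, where τ0 is the unloaded lifetime and f grows with load. Write τ(headless) = τ0 + d, where d is any side effect of truncation. Subtraction gives f − d, which isolates load only if d is negligible.

Truncated controls usually do read shorter, including in embryos. For nesprin-2G and NEMP1 in mouse limb buds, however, the order can reverse, although the evidence is narrow and the cause unproven. A negative difference requires only that d exceed f, so it establishes neither compression nor failure.

The unknowns dictate the checks.

1. Add a donor-only reference, confirm that headless localises like the sensor, and compare means, since spreads can match even when the sensor works.
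2. Measure headless both distally and proximally. A shift shared with the sensor suggests an artefact.
3. Vary f within the intact sensor. Rho-kinase inhibition should shorten its lifetime against vehicle. Stretch it too, testing mean and variance.
4. Accept headless as a baseline only if it is correctly localised, stable, shorter and approached on relaxation.

Each lifetime must itself be extracted from a mixture, because tissue adds fast autofluorescence:

I(t) = IRF ⊗ [A·exp(−t/τauto) + B·exp(−t/τsignal)].

Here IRF is the instrument response and ⊗ denotes convolution. Photons are counted, so use Poisson maximum likelihood. One nucleus rarely constrains two lifetimes, so fit the whole field first, dropping an unsupported second component. Fix τauto and IRF, pool each envelope's frames, and fit A, B and τsignal. Late background inflates lifetimes, so scan the window's end and cut by one automatic goodness-of-fit rule. Keep τsignal alone, since averaging restores the contamination.

Finally, calculate distal minus proximal within each sensor embryo. This cancels a stable τ0 and never involves d, giving relative tension with embryos as replicates.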